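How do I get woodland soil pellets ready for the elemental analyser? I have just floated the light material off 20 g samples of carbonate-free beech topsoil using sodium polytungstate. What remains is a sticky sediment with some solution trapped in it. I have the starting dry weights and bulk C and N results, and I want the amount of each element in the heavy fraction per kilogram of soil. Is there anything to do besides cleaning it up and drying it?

Skip the cleaning. Your sediment is now saturated with sodium, and washing out the salt releases organic matter that you then pour away. Three washes can lose something like a tenth of the soil's carbon, although this varies widely and few soils have been examined. You can check by comparing washed and unwashed replicates.

First run the polytungstate powder through the analyser. It needs to be effectively free of C and N, and standard grades can carry enough nitrogen to spoil your budget. If yours does, repeat the separation with a low-nitrogen grade.

Then draw off as much solution as possible and tip the pellet into a tared dish, along with any water used to move it. Dry to constant weight at about 50 °C, weigh, and grind it all.

For either element, g/kg soil = measured g/kg × dried pellet mass including salt / starting dry soil mass.

The extra mass exactly offsets the diluted concentration. Finally, compare the sum of all pools with your bulk values. Nitrogen recovery above 100% points to contamination.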